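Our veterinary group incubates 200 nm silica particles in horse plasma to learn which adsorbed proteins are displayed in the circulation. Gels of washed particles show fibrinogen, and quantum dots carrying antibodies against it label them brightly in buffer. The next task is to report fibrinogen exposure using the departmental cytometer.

1. Label to saturation in fibrinogen-depleted 50% plasma alongside buffer, and read unwashed. Buffer alone misleads, because even depleted plasma can cut signal five- to twentyfold. That range rests on few systems, so report your own ratio.
2. Keep particles equally concentrated throughout, with many per event, because individuals disappear into noise.
3. Wash plasma-treated particles before labelling in buffer, since restored brightness excludes protein loss.
4. Add plasma after labelling and washing, since unchanged brightness excludes quenching.
5. Confirm depletion, because leftover fibrinogen competes. If every check passes, reversible screening is the likely cause.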